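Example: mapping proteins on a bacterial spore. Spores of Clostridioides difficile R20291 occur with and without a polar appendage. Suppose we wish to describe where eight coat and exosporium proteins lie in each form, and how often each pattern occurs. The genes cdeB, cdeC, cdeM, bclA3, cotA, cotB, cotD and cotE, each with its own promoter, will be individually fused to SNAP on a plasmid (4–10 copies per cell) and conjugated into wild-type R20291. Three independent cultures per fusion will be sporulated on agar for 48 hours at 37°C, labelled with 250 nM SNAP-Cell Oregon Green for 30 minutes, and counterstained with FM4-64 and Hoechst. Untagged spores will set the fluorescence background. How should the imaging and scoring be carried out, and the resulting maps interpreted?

Your signal begins with four to ten extra gene copies on top of the native one, so even with its own promoter, each fusion is likely to raise the protein's dose severalfold. That matters because these are building materials, and CdeC and CdeM help determine exosporium structure. Extra protein can accumulate at a pole or change the thickness and appendage you are classifying. Meanwhile, the untagged protein can outcompete a poorly assembling fusion. Independent cultures would reproduce these effects, and a fluorescence background control would not correct them.

Next, the fusion must remain intact. Spore surface proteins can be processed during assembly, so SNAP may be released, trapped elsewhere or discarded with the mother cell. The dye reports the tag wherever it ends up. Check spore extracts and mother-cell material for full-length fusion and free SNAP, remembering that cross-linked protein may resist extraction.

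Finally, the tag must be folded and accessible to dye. A dark region could contain buried protein, while a bright pole could simply contain more material. Coat and exosporium are also generally too close for conventional fluorescence microscopy to separate.

I would collect phase-contrast images and fluorescence z-stacks at fixed settings for each fusion, using dye-treated untagged spores for background. Classify appendages from phase contrast before viewing SNAP, and use FM4-64 and Hoechst to help separate sporangia from free, phase-bright spores. Score a few hundred per culture as peripheral, appendage-pole, opposite-pole, bipolar or undetected, reporting each form and stage separately.

As designed, the maps describe accessible tags in strains with extra protein, and their frequencies cannot be assumed to be those of wild-type R20291. Compare appendage frequency and dimensions with wild-type and empty-vector strains, then confirm the main patterns, especially CdeC and CdeM, using functional single-copy fusions at the native loci or antibodies on wild-type spores. Use immunogold electron microscopy to assign layers.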